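Where else could the dye have gone? That's the question I take from my reading on Congo red. People spin down a bacterial culture and convert the color lost from the liquid into polysaccharide made. But gentamicin, added to maintain plasmids, can itself precipitate the dye. The arithmetic allows one explanation for a total that has two, so the answer comes out high.

Now for the job on my desk.

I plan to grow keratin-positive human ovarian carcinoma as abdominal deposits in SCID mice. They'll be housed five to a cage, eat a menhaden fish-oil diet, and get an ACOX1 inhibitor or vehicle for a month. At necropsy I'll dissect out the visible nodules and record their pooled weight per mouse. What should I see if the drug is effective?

I too would be converting everything collected into an amount of one thing, and anything else collected would raise the figure. Nodule weight is my lost color, live cancer my polysaccharide, and non-cancerous mass my antibiotic precipitate. I might see little weight difference despite substantial killing, and wrongly abandon the drug. The microbiologist can simply omit gentamicin, whereas my interference may come from the treatment under test.

Carcinoma xenografts on fish oil can keep their size while ACOX1 inhibition depletes their cancer cells. Fluid and necrosis appear responsible, possibly with stroma. I don't know that abdominal deposits do this, but histology should tell me. I'll drain and reweigh the nodules, embed complete cross-sections, and scan three levels in full. Efficacy will rest on the area fraction of non-necrotic, pan-keratin-positive cancer cells multiplied by drained weight, one value per mouse, with raw weight and size listed as secondary.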